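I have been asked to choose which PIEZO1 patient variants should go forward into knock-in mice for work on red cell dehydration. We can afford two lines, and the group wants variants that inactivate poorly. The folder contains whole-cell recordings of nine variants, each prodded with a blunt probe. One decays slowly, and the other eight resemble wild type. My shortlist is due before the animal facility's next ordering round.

I cannot discard those eight yet. Cells relax beneath a motionless probe, probably letting channels deactivate, so badly impaired inactivation can look ordinary. I will put all nine through cell-attached pressure clamp, comparing peak-to-end current ratios during 500 ms of near-saturating suction. I will also measure how much 500 ms at −20 mmHg reduces an immediate −60 mmHg response. A variant gets dropped as normal only if both match wild type. Experience differs between labs, so I should check whether poking hides a known slow-inactivating mutant on our rig.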